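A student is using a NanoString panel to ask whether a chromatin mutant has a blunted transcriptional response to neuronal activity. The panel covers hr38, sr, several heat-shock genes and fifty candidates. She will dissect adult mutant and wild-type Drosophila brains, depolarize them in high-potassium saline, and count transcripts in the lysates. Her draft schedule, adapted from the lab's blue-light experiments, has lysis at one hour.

**Question 1. What should she change first, and why?**

She should move lysis to about 90 minutes. An hour suits optogenetic or thermogenetic firing, but KCl induces activity-regulated genes more slowly in dissected fly brains. At one hour she can expect only two- to threefold more hr38 and about half again as much sr, with stress genes making up most hits. With so little induction in wild type, a blunted response would be hard to see. The lag is unexplained, since KCl depolarizes neurons promptly.

**Question 2. How should she treat the brains?**

She should prepare saline with 85–90 mM KCl, removing as much NaCl, in moles, as she adds KCl to preserve osmolarity. Brains stay in it continuously for 90 minutes and are then lysed at once. Each genotype needs freshly dissected brains and brains held in normal saline for 90 minutes, because a time-zero baseline alone mixes the effect of KCl with incubation stress.

The timing rests on limited evidence, and the peak may come later. If she has spare wild-type brains, she should try 60, 90 and 120 minutes with matched controls, and adopt the earliest time at which activity markers clearly exceed controls and stress genes no longer dominate.

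**Question 3. How should she judge the outcome?**

She should look first at wild-type hr38 and compare its induction with the scatter among replicates. If she checks by qPCR, the expected cycle shift is log2(fold change), so a 2.5-fold rise is only about 1.3 cycles. Prominent heat-shock genes with weak hr38 and sr suggest an early harvest, even when depolarization worked. She should confirm interesting candidates with a second stimulus, since most induced genes are not shared across all stimulation methods.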